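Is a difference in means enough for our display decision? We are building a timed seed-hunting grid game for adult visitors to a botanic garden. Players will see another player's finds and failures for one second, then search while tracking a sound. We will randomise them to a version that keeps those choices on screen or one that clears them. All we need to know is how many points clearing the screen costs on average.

It is enough. You would need to look at individuals if you wanted to explain the loss as forgetting, since some adults copy a hidden demonstration in full, bad choices included, despite remembering every square in it.

You are asking only how big the loss is. Points lost through copying are real points lost under that version, whatever prompts the copying, and your randomised comparison rightly includes them. Keep all players, subtract the cleared-screen mean from the visible-screen mean, and base your decision on that difference and its confidence interval.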